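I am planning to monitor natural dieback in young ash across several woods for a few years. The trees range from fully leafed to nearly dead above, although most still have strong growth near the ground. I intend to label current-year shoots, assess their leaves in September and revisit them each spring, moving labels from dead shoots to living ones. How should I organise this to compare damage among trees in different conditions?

Decide first which shoots get labels. That strong basal growth is probably collar sprouts, and very vigorous ones can stay largely green and survive winter on badly diseased trees. Mixing them in would understate damage where it is worst.

Label the terminal shoots of two ordinary branches per tree, recording origin and crown dieback. Each September, count total leaves, necrotic leaves and scars. Each spring, treat shoots killed by girdling below the annual growth as missing, because the infection may have entered elsewhere.

Move labels only to ordinary branch shoots, and replace dead saplings with symptomatic ones. Otherwise, a drift toward sprouts and tolerant trees could resemble recovery.

Analyse shoots with more than 20 leaves as their own class, or exclude and report them if they are few. Compare crown classes using ordinary shoots, allowing for tree and plot-by-year effects, then repeat with everything included.

Support for this distinction is limited and may not extend to weak sprouts. Check the cutoff by graphing both outcomes against leaf count and origin within plots and years.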